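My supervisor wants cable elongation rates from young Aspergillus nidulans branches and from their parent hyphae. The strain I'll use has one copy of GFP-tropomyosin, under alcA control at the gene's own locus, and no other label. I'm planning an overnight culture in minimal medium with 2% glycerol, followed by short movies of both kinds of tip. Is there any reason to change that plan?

The question is whether glycerol would give me too much probe. It can with ectopic alcA-driven Lifeact, where the excess can slow cables about sixfold and calls for 2% threonine plus 0.01% glucose. My label, though, is single-copy tropomyosin at its own locus, and on glycerol its expression matches what the native promoter gives. There is no excess to correct, and the mixed medium would leave me with no clear cables. I'll stay with 2% glycerol, film branches and parent tips alike, and measure the cables that remain in focus.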